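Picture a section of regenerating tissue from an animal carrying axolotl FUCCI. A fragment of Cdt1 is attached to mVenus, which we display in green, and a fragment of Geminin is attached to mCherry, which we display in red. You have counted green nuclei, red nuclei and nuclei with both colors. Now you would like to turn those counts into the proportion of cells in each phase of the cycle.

Take out the mitoses first, using their condensed chromatin. Green then means G0/G1, and red means S/G2. You will be tempted to call everything with both colors G1/S, but green reappears before division. A cell wears both colors twice, once entering S and once on its way through G2/M.

To tell which you are seeing, ask whether the cell recently copied its DNA. A short dose of EdU will not answer that, because one group has barely reached replication and the other has left it. Keep EdU available right up to fixation, for longer than G2 and mitosis together, which take around nine hours in spinal cord. Now a two-color nucleus without EdU is G1/S, and one with EdU is G2/M. Multiply your two-color fraction by its unlabeled share to get the G1/S fraction.

Unlabeled mitoses tell you to label for longer, while many labeled green nuclei tell you to cut back. Labs do not all agree about this second window, so track some live cells through a full cycle yourselves.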